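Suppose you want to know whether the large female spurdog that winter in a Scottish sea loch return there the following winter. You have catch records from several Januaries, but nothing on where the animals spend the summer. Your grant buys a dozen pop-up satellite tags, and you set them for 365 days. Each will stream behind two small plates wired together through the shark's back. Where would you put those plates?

Most of you will pick the muscle towards the back of the first dorsal fin, safely away from the spine. But that muscle is thin, and a loaded wire can slowly cut through it. You risk losing most of your tags in July or August, long before any shark comes home. Even a flawless six-month pilot would not warn you.

So go forward, until the front holes of both padded plates lie over the base of the spine. Drive a hollow needle from one flank to the other through the cartilage just where the spine begins. You will feel it resist. Stay off the hard spine and above the backbone. Nobody can give you an exact depth, so open a carcass of matching size beforehand. Your second needle runs parallel, through the muscle at the rear holes. Thread the wires, fasten the plates, and let the tag trail just clear of the fin.

The evidence for this is modest and stops at one year, so look for shifted wires whenever a shark is caught again.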